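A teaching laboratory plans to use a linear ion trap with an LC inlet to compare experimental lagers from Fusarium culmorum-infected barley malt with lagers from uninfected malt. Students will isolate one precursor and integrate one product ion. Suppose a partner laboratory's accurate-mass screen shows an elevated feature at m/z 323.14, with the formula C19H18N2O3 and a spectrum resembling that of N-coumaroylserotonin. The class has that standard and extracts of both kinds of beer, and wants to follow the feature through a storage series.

Question 1. Can the class take its product ion straight from the standard?

No. In small-scale lager from barley heavily inoculated with F. culmorum, the elevated feature is a different compound from N-coumaroylserotonin. It leaves the column at a different time and gives m/z 131.05 where the standard gives 147.04. Integrating 147 could produce a good calibration curve while missing the beer compound. The partner's evidence cannot rule this out, because isomers have identical precursor masses and can have similar spectra overall.

Question 2. Why does the fragment differ, and must the class know the reason before proceeding?

Amides of this family commonly cleave at the amide bond to leave an acyl ion. Coumaroyl appears at 147.04, and cinnamoyl, with one oxygen fewer, at 131.05. Since the total formula is unchanged, the beer compound is likely a cinnamoyl amide with that oxygen on its amine half. The amine may be an oxygenated serotonin, though another oxidized tryptamine is possible. The decision does not depend on which it is. Retention and the acyl ion exclude coumaroylserotonin in either case, and a product ion can be chosen without a complete structure.

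Question 3. What should the class do before starting the storage series?

Divide an infected-malt beer extract and add standard to one portion. Run both with the same gradient, isolating 323.1 and recording product-ion scans that cover 131 and 147. Ions 16 units apart are easily distinguished on the trap. Compare the native and added compounds for retention and acyl ion.

If retention and diagnostic fragments match, develop the method from the standard. If the native peak stands apart and gives 131, report it as a putative oxygenated cinnamoyl-serotonin derivative and try 323.1 → 131.05 first, at the trap's nominal resolution. That choice is a starting point, so check its sensitivity and selectivity on beers from infected and uninfected malt. Begin the storage measurements once it has proved usable in those beers.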